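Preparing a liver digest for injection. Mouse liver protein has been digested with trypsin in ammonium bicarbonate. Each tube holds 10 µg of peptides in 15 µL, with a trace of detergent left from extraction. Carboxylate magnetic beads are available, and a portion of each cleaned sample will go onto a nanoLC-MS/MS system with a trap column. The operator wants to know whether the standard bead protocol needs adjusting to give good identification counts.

The usual approach is bead clean-up (SP2) with no additive, and its flaw is that some peptide is lost, probably to surfaces. This matters when the whole sample is roughly 10–250 ng. For such samples on a trap system, adding 0.01–0.1% mixed-length polyethylene glycol (PEG) beforehand can more than repay the loss.

These tubes each contain 10 µg, forty times the top of that range. Surface losses take only a small share of so much material, and PEG is not expected to add identifications. What counts is the amount entering clean-up, even if only a portion is injected later. Follow the standard protocol.

Add 6 µL of washed beads at 50 µg/µL, with hydrophilic and hydrophobic types mixed equally. This quantity is enough for 10 µg. Pipette in 399 µL acetonitrile, mix and leave for 5 minutes. After 2 minutes on the magnet, discard the liquid. Wash twice in 500 µL acetonitrile and elute twice in 54 µL of 2% acetonitrile. Spin the pooled eluates at 20,000 × g for 10 minutes, then concentrate and acidify the supernatant.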